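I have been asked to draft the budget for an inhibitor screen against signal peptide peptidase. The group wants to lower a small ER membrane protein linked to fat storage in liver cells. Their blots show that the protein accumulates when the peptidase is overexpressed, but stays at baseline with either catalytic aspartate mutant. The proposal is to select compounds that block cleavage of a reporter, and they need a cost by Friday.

This screen assumes that stopping cleavage will lower our protein, and the blots only show that two aspartates are required. Those residues might also hold and shelter an uncut partner. In that case, we could buy excellent cleavage blockers that leave the protein untouched. I cannot say how likely that is, since the precedent is thin, so I will budget a check first.

I need an inactive enzyme with both aspartates intact. I will try substitutions in the conserved PAL motif and keep one that expresses and localizes normally but cannot cut a known substrate. Running it beside the existing constructs, I will calculate R = (mutant − vector)/(wild type − vector) from normalized protein levels, with an interval across replicates. I will also measure binding by co-immunoprecipitation, corrected for target recovery.

If R is near one, cleavage is dispensable, and we should screen on protein abundance instead. If all the inactive mutants bind but lose the effect, the cleavage screen has support. If they all lose binding too, its premise remains unproven.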